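Changing one tyrosine in a mycobacterial protein's export signal can make it vanish from the culture medium, while detergent still extracts it from the cell surface. Nobody knows why, though partner proteins may guide it. Using that mutant as a blank makes real signal look like background.

Similarly, mammalian cells given CK-666 to stop actin branching keep many branches in ordinary medium, possibly because serum inactivates the drug or stimulates its target. Branching then seems less important than it is. Both cases mistake a partial block for absence.

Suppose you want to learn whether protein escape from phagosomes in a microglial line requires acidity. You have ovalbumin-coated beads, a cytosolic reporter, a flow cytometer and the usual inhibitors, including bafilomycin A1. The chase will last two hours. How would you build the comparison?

This job also needs a condition in which something is truly absent.

| System | Intended block | What may persist |
|---|---|---|
| Mycobacteria | Signal mutation | Extractable protein |
| Actin | CK-666 | Branched networks |
| Microglia | Bafilomycin | Mild acidity |

If mild acidity suffices, escape will falsely appear pH-independent. In dendritic cells, 0.5 µM bafilomycin can leave both some acidification and escape, although ammonium chloride eliminates that escape. Findings vary between laboratories, so test the possibility in microglia.

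Follow acid-sensitive pHrodo beads across both hours, comparing treated cells with their own starting fluorescence. Measure escape with vehicle, bafilomycin and the lowest ammonium chloride dose that keeps fluorescence flat. The base also swells compartments and alters traffic, so a block by it alone suggests a pH requirement without proving one. Call acidity dispensable only if escape withstands both treatments with neutralisation confirmed.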